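It would be easy to assume that soaking a rat's eye in formalin ruins it for drug analysis. Yet brief fixation can leave most of a drug in pigmented eyes, for unknown reasons, and lets the layers separate cleanly. Avoiding it leaves drug-rich pigment contaminating the retina.

Likewise, ethanol and xylene seem certain to extinguish fluorescent proteins in unfixed brain sections. Soluble ones do vanish, probably by leaking out, but those fused to proteins that repeatedly cross the membrane still glow. In both cases, the thing detected outlasts a treatment expected to remove it.

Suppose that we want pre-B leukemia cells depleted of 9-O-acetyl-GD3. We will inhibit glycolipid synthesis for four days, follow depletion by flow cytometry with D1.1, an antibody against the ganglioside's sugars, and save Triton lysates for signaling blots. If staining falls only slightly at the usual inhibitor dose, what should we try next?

Like the drug and the fluorophore, the sugar feature may persist where nobody would look for it, here on a protein blot. Dismissing that measurement would leave all residual staining counted as lipid, and an effective inhibitor might be judged a failure.

In fact, D1.1 detects numerous proteins in pre-B leukemia lysates, probably through similar terminal sugars. They include bands near 75 and 100 kDa, the larger attributed to sialylated nucleolin. Protein-bound 9-O-acetyl sialic acid can itself withstand SDS-PAGE and transfer. Before raising the dose, blot treated and untreated lysates, made in 1% Triton X-100 at pH 7.4, with D1.1 and anti-nucleolin on adjacent strips. Judge ganglioside depletion by thin-layer immuno-overlay of lipids extracted without alkali.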